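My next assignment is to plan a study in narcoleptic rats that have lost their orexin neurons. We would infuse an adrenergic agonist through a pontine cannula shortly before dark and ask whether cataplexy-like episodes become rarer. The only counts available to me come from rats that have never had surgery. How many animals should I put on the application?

I can't trust those counts for this purpose yet. In narcoleptic mice, arrests remain common after intraperitoneal saline but can all but vanish with pontine cannulation and vehicle. Nobody knows why. For rats, that is a risk I should check.

I'll request six rats with regular episodes and record each twice when intact, twice after recovery and twice after vehicle. The main cohort will be sized from the vehicle rate, with drug judged against vehicle in the same rats. If hardly any episodes remain, I'll propose systemic dosing.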